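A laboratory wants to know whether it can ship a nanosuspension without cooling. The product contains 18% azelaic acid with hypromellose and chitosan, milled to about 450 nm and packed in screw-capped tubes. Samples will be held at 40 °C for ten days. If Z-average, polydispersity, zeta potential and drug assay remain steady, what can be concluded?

These measurements each condense a mixed population into one value, which an unaltered component can dominate. In the same way, a plant's combined disease score can miss a large reduction in yellowing because its leaves go on curling.

Here the unaltered component is the mass of nanoparticles. Micron-sized needles can appear among them, probably settling or escaping the light-scattering sample. Zeta potential speaks to aggregation, and assay counts drug in crystals of any size. The laboratory could thus approve a journey that spoils its product.

The readings would show only that mean size, charge and content changed little, with crystal growth unassessed. That gap matters because finely milled azelaic acid is particularly prone to needles in warmth. Before claiming stability, examine redispersed, undiluted material by microscopy at 200× and 500×, first when fresh and then after heating, alongside room-temperature controls. Needles longer than 2 µm mean failure, and if they appear only in heated tubes, uncooled shipping should not be approved.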